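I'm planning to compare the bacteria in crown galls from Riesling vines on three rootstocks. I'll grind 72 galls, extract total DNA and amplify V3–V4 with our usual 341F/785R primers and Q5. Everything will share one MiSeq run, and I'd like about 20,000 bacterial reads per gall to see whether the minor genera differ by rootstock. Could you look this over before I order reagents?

Ground gall is full of grapevine organelle DNA, which 341F/785R amplifies. Nearly all your reads would be host, mostly chloroplast, and filtering afterward won't recover the lost depth.

1. Change the reverse primer. Align your primers against grapevine's organelle small-subunit rRNA genes, and replace 785R with one whose 3′ base matches bacteria but mismatches chloroplast. In grapevine galls, this nearly eliminates chloroplast reads, probably by hindering extension. Mitochondria still amplify.

2. Protect the mismatch from the start, since Q5 can edit it away. Order one phosphorothioate bond between the last two bases, or use non-proofreading Taq. Both work on other templates, though their benefit for chloroplast is unproven. The grapevine suppression is known only with proofreading NEBNext mix and an apparently unprotected primer, an unexplained exception you shouldn't rely on.

3. Check coverage in SILVA, allowing five mismatches at most and none in the last five bases. The grapevine design is predicted to miss nearly all Cyanobacteria and cover fewer Chloroflexi, Planctomycetes and Synergistetes. Keep 785R if these are your targets.

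4. Set the cycling for your enzyme, recalculating the annealing temperature for the new pair.

5. Results differ between labs, so first sequence three extracts and a blank with both pairs, holding polymerase and cycling constant. Count chloroplast, mitochondrial and bacterial reads separately. That tells you whether the change helps, though not why.

If chloroplast persists, recheck the mismatch, bond and polymerase. If either organelle still limits depth, try a C3-spacer blocking primer against its rRNA gene, at or above the 16S primer concentration, bearing in mind that blockers vary in effectiveness.

If chloroplast nearly disappears, expect roughly a third to nine-tenths of reads to be bacterial. Adopt the primer and budget from your lowest pilot fraction. At one-third, order 60,000 usable reads per gall.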